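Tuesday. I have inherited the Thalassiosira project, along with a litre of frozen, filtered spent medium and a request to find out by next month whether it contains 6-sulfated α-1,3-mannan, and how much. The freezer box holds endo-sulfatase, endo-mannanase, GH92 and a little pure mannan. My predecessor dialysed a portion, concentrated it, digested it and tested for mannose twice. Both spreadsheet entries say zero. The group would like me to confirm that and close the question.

A third identical run would tell me nothing. Dialysis leaves the other exudate polymers in place, and these enzymes can stop working altogether in such material. I am relabelling both zeros as inconclusive.

What I need first is anion exchange. I will load 200 mL, wash with 1.35 M NaCl, elute with 2.5 M and desalt. Acid hydrolysis of the fractions will show whether the mannose really comes off there with our resin. Only then will I digest.

The old readout bothers me too, since the three enzymes leave mostly mannose-6-sulfate. I would have to order an exo-acting sulfatase to see that as mannose, so I will use PAHBAH, subtract a boiled-enzyme blank and calibrate on digested standard.

My concentration will be eluate mannan mass divided by (fractional recovery × 0.2 L). I expect recovery near 0.8 but will measure it.

The case for inhibition is only qualitative, so I will spike standard into old concentrate, purified eluate and buffer. I can accept a negative only if eluate and buffer gain equally.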